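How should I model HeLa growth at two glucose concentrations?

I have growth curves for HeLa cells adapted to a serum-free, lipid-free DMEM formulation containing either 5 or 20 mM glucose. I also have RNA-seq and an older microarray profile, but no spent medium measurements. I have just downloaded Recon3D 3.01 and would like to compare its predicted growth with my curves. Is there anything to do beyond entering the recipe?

Yes, the network needs three extra reactions. Its biomass phospholipids use placeholder acyl groups, Rtotal, Rtotal2 and Rtotal3, which cannot be made from the real acyl-CoAs it synthesises. With only your recipe available, lysophosphatidic acid and its downstream phospholipids are blocked, so growth is zero at either glucose level. The downloaded model grows because a triglyceride sink runs backwards. Leaving that open feeds your cells imaginary fat.

1. Shut all sinks and demands. Allow uptake only of medium ingredients and oxygen, and leave secretion bounds alone.
2. Add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Equal shares are an assumption, so use measured composition if you can, keeping CoA balanced.
3. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
4. Maximise a temporary demand for each donor, since a single blocked donor stops the pool. Watch the octadecadienoyl isomer, because human cells cannot make linoleate.
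5. Confirm phospholipid production and growth. Then close every uptake and verify that the model yields neither ATP nor carbon.

Now restore the media and compare them. Bounds based on concentration divided by culture time can overstate the benefit of glucose. If your curves show a plateau that the model misses, add expression limits:

1. Replace RNA-seq zeros, any of which might abolish growth, with (gene's array intensity ÷ array median) × RNA-seq median. Assign unmatched genes the highest observed value.
2. Score reactions by adding isoenzymes and taking the lowest subunit.
3. Limit each allowed direction to α × score, skipping reactions without genes.
4. Reduce α from a nonlimiting value until the growth pattern matches yours.

That is a fit with thin experimental backing, so test it at a glucose level you did not use for fitting. Restored growth does not validate the lipid fluxes either. If you later add serum, model its lipid uptake explicitly, and if you change release, check for the gap before patching.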